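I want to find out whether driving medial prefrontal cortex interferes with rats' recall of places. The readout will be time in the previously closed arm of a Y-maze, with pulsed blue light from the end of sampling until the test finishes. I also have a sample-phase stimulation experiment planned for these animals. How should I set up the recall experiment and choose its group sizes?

I can't assume the sample-phase baseline will transfer. In retested mice given 20 Hz blue light in the ventral hippocampus through the delay and test, even opsin-free controls score at chance, leaving no deficit to detect. Light is the probable cause, and retesting a less likely one. For rat cortex, that is a risk to check.

I'll first run tethered, opsin-free rats with the laser on or off, using my intended timing and maze history. I'll commit only if the illuminated rats clearly exceed 50% novel-arm preference, and size the groups from their margin.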